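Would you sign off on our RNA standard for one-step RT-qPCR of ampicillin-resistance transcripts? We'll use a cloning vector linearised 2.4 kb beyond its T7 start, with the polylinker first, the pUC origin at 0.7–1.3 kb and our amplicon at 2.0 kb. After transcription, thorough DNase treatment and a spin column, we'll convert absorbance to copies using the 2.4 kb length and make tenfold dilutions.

Look at how much unrelated sequence has to be copied before your target is reached. Any unrecognised stop in such a stretch creates molecules that add to a bulk measurement while lacking the part being assayed.

In your vector that stretch contains the pUC origin, which can terminate about half of passing T7 polymerases. The cause is probably a terminator-like sequence, and I can't promise the same efficiency in your orientation or buffer. But suppose half stop near 1 kb. Those RNAs would survive the column and make up about 30% of the absorbance without carrying the amplicon. Every standard would hold fewer targets than its label says, so your unknowns would read about 1.4 times too high, on a perfectly straight curve.

Please change the template so that no origin is transcribed. Amplify just the resistance gene, with a T7 promoter on the forward primer and a reverse primer that ends the product within the gene. Purify it away from the parent plasmid, so that the new promoter is the only one present. Once a small DNase-treated reaction shows a single band of the right size on a denaturing gel, calculate copies from that new length and prepare your dilutions.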